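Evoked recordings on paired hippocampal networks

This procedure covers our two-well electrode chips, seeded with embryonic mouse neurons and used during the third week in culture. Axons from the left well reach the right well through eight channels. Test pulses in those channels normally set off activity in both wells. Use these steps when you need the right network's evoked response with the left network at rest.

1. Record evoked responses in both wells, because spontaneous firing cannot show whether stimulation works.
2. Dose the left well with CPP and CNQX (50 µM each), which block synapses but spare conduction. Do not substitute tetrodotoxin, which can wipe out most right-side responses despite counterflow, probably by reaching channel axons.
3. Keep the right level about 2 mm higher to limit crossover.
4. Let handling effects settle for 20 minutes.
5. Restimulate and confirm that only the right network responds, since supporting evidence is still sparse.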